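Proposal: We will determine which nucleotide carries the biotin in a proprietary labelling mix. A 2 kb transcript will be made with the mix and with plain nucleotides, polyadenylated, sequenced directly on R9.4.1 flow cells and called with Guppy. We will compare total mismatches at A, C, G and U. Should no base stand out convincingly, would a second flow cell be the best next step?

Review: This design takes the place where a reader stumbles as the place where the sample changed. When a detector senses several neighbours at once, a disturbance may surface in whichever neighbour was hardest to read anyway. More data would only measure that displacement more precisely.

Your pore senses about five nucleotides, and U is the least reliable call. Probably for that reason, biotin on cytidine raises mismatches mostly at U. A second flow cell could turn an ambiguous result into a confident, mistaken claim that the mix contains labelled UTP.

Identify the base from individual positions instead, and spend the money on several independent unmodified preparations. At each position, calculate mismatches / (matches + mismatches) and subtract the control rate, using variation among controls to set a noise threshold and minimum coverage. Rank the positions and count bases in the highest and lowest 5%, about 100 sites each. Accept a base only if it is enriched at the top against both the bottom and the whole transcript, and stays enriched at other cutoffs.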